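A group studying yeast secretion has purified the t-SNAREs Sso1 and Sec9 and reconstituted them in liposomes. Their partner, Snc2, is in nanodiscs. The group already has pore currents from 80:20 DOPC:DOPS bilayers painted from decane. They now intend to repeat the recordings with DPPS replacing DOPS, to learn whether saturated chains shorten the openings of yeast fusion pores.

A hasty finding that saturation makes no difference could come from membranes containing little DPPS.

**1. Why might painting mislead them?**

DPPS dissolves poorly in decane, so even a well-sealed membrane may be short of it. Warming is unreliable, and returning to DOPS removes the chain packing under study.

**2. How should they build the membranes?**

They should deliver both mixtures from water. Combine 5 µL of 30 mM aqueous lipid with 1 µL of t-SNARE liposomes, and vacuum-dry this over the horizontal cup's aperture for 60 minutes. Mount the cup promptly, fill it with buffer, and press its top to expel the plug. Fill the outer chamber, reseal with a brush dipped in plain decane, and exchange the outer buffer. Confirm thinning by capacitance and a quiet baseline before adding nanodiscs.

**3. What remains uncertain?**

Yeast SNAREs may not survive drying, so they should first check that DOPS membranes made this way still give pores. DPPS incorporation needs a separate check, since a seal does not establish composition.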